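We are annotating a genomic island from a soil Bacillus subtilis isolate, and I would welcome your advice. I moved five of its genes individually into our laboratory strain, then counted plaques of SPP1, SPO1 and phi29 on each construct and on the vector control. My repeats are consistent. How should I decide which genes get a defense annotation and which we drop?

Keep all five until you have measured phage growth in broth for all fifteen pairs. A gene can sharply reduce progeny per infection while leaving plaque numbers intact, and further plating would repeat that blind spot. In broth, the loss accumulates with each cycle.

Bring the constructs and control to equal exponential density with identical induction, confirming that they grow equally fast. Add one phage per 100 to 1,000 cells, and put the same dose into medium alone for the input. Shake for around three hours, using a pilot to find when the control exceeds hundredfold amplification without leveling off. Filter out the cells and titer on your permissive, defense-free strain.

Divide each final titer by the input to get R. Report log10(R vector / R construct) as a mean with uncertainty across at least three biological replicates.

Reproducibly lower yield supports defense under those conditions even with normal plaques. Reserve "no defense detected" for pairs negative both ways. Broth's stronger, steadier signal is known from a single enteric abortive-infection family, so compare the assays in Bacillus and accept large plating reductions too.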